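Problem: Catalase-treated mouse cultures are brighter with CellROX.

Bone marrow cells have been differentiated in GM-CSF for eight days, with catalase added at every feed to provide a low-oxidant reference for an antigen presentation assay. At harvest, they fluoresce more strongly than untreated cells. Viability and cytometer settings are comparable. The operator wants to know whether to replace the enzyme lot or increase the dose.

Possible cause: The enzyme may be working. In human monocyte-derived dendritic cells, prolonged extracellular scavenging can raise the intracellular oxidant signal, apparently through increased production. Support is limited, and the direction must be established separately for mouse cells.

Remedy: Keep the lot and dose until you have completed these checks.

1. Assay supernatant H₂O₂ with Amplex UltraRed and peroxidase. A decrease confirms scavenging, however bright the cells are. If there is none, check enzyme activity.
2. Stain cells from those same wells. Subtract each arm's unstained median, then divide treated by untreated for each mouse. If the ratio stays above 1, these cells cannot serve as a low-oxidant reference.
3. Before explaining any change in presentation, grow both arms with vehicle, MitoQ or DPI, at doses that reduce fluorescence and spare viability. If suppression cancels catalase's effect, increased intracellular oxidants are implicated. If it copies or deepens the effect, oxidant loss is more likely.

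Record the finding as an increased intracellular oxidant signal. CellROX is not specific for H₂O₂, and DPI inhibits too many flavoproteins to identify a source.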